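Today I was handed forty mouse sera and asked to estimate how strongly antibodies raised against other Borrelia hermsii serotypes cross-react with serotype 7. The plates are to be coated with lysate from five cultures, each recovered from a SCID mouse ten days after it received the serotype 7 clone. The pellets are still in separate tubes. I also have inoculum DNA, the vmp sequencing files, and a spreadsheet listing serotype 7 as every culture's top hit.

I can only call a signal cross-reactivity if I know what is on the plate. These bacteria switch Vmp spontaneously, antibodies or not, so by day 10 most of the pellets are probably mixed. A serum could bind its own serotype in my lysate and appear to recognize serotype 7. The top hits cannot exclude that.

I will first open the traces and look for double peaks. Then I will amplify each pellet's expression locus and run uncut and fully digested products beside the inoculum, watching for extra bands. Anything ambiguous goes for deep sequencing. Only pellets that meet our purity limit get pooled and confirmed by immunoblot.

If none qualifies, I will request an earlier harvest with minimal outgrowth. Day 3 is worth piloting with serial typing, though the little evidence for it comes from immunocompetent mice.

I don't know how much a mixture would shift these readings, so I will also test positive sera against recombinant serotype 7 Vmp before reporting any cross-reactivity.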